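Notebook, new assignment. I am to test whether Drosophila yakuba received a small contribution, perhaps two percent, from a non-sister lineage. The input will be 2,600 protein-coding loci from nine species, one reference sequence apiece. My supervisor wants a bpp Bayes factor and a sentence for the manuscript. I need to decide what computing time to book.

One triplet would be cheap, but this is just the kind of data in which a weak event can look certain with three species and be firmly rejected with the clade. Which other events I model can also swing it. Collecting agreeable triplets or summary tests will not help, because they can all side against the full analysis.

I must therefore book all-species runs, at several days each. I will shuffle the loci, set half aside and freeze the priors. The working half gets three, about five and nine species, with the lineages involved always present. The two bigger sets each get a version with the other major events and one without.

My cutoffs are over 100 for support and 0.01 or under for rejection. Should the runs split, I will not have learned why, or which to believe, so I must resist choosing my favourite.

If the results are mixed or fall between the cutoffs, my sentence will say that the event is unresolved. If they agree decisively, I will confirm on the reserved loci and write that verdict.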